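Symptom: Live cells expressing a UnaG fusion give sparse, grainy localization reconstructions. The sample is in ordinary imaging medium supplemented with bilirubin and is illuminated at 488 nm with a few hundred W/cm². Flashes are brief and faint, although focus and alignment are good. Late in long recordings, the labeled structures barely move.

The usual practice is to keep the medium aerated for blinking and cell health, but oxygen makes UnaG switch off about fivefold faster and promotes light damage. Remove it enzymatically. Immediately before acquisition, supplement phenol-red-free, high-glucose DMEM (75 mM HEPES, pH 8, 2% w/v glucose) with glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM). Blinking persists with more photons per flash, and cells can outlive a 15-minute exposure at 300 W/cm² by hours. Survival evidence is limited to Cos7, so monitor intracellular motion and viability afterwards.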